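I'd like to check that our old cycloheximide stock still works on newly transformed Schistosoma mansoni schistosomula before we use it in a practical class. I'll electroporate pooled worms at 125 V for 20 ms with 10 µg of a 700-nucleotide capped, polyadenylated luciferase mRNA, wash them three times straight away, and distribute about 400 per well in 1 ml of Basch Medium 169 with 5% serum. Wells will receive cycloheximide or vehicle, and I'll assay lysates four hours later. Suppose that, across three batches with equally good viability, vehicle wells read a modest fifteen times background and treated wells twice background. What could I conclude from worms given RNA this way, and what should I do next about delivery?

The result would point to a working stock, provided the light reflects new translation and its loss reflects the drug.

Could RNA stuck to the worms or left in the medium produce the signal? It cannot make luciferase without ribosomes, so even imperfect washing would not explain it. Bacterial contaminants are also a poor explanation, because their ribosomes are insensitive to cycloheximide. Nor would preformed enzyme give a signal that largely disappears when translation is blocked.

Could treated worms have received less RNA, or simply died? You electroporate them as a pool before dividing them, and viability is equally good. Three concordant batches make uneven dispensing unlikely, while the vehicle wells cover the solvent. Cycloheximide is not expected to inhibit luciferase directly.

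Could the RNA be reaching only superficial tissue or a minority of worms, or entering independently of the pulse? Any of these is possible, and you could not claim uniform delivery or inhibition in every tissue. However, wherever the RNA is translated, you are comparing the same population with and without drug, so none would undermine your stock check.

Is the signal too modest? After subtracting background, vehicle gives 15 − 1 = 14 units and treatment gives 2 − 1 = 1. Inhibition is therefore (14 − 1)/14, or about 93%. The exact figure is uncertain because treated wells are near background, but the drop is unmistakable. The remainder could include enzyme made during the washes, before the drug was added, so it need not indicate deterioration.

You could conclude with high confidence that the worms translate the delivered mRNA and that your stock strongly inhibits this at the concentration tested. That does not establish that it retains its original potency, which the class does not require. Leave delivery as it is and use the stock at that concentration, where I expect it to work just as clearly in the practical.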